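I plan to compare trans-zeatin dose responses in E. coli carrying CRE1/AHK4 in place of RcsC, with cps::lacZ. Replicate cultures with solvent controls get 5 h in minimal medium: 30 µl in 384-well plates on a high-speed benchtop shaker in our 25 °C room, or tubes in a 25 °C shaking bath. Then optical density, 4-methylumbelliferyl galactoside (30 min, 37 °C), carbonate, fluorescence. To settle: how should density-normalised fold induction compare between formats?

Fold induction should transfer between formats if the cells experience the same conditions during induction. Dividing by density and then by the solvent control removes differences in cell number and optical path, but it cannot remove a change in how strongly each cell responds.

Aeration and evaporation are possible differences. Both should be modest over 5 h in a covered, vigorously shaken plate. Even a loss of roughly 10% of the volume would barely move a logarithmic dose curve.

Temperature is more serious. The bath holds the tubes at 25 °C, whereas the room controls only the air around the plate. A compact shaker running fast for hours sheds motor heat into its platform, and 30 µl cultures quickly follow the temperature beneath them. A rise of roughly 2–5 °C is plausible, depending on the instrument. That would matter little for many reporters, but cps expression is strongly favoured by low temperature, partly through the unstable coactivator RcsA, and this plant receptor system is run cool to obtain a good response. Cultures approaching 28–30 °C can therefore grow well while inducing less. Solvent controls cannot correct a loss of ligand-dependent output. The later 37 °C step is shared by both formats and mainly measures enzyme already made.

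The likeliest result is that both formats respond to trans-zeatin, but the plates show lower fold induction and a compressed curve. The size of the gap needs measuring, and it could be small on a cool-running shaker. Before comparing formats, measure the liquid temperature in a dummy plate after several hours at full speed. Then insulate the plate from the platform, use active cooling or lower the ambient temperature until the wells hold 25 °C. With actual culture temperatures matched, the curves should be similar.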